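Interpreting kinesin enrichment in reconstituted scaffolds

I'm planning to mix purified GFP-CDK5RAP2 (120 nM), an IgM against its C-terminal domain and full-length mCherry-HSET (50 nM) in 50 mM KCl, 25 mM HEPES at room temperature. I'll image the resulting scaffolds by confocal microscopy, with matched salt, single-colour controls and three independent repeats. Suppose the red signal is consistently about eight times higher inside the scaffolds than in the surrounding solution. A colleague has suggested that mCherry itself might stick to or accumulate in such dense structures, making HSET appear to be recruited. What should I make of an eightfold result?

Your colleague's suggestion is possible in principle, but the size of the effect counts against it. mCherry is a small, soluble, monomeric protein with no expected affinity for CDK5RAP2. Simply entering a porous scaffold would give a concentration near that of the surrounding solution, or lower if the mesh excludes it. To explain your result, the tag would need to bind well enough to hold roughly seven molecules for every free one. Low salt can encourage weak sticking, but that much is unlikely from mCherry alone. HSET, with its coiled coil and charged, disordered tail, is a much more plausible source of binding.

Green signal leaking into the red channel could also mimic enrichment in bright scaffolds. Your single-colour controls measure that directly, so it is not a concern if the GFP-only scaffolds are dark in red.

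I would read a consistent eightfold signal as recruitment of HSET to the CDK5RAP2 scaffolds, and report it as approximately eightfold fluorescence enrichment in this buffer, without implying an affinity at physiological salt. Free mCherry at a matched concentration would be an easy way to answer your colleague, and I would expect little or no enrichment, but the tag is not a good reason to withhold the conclusion.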